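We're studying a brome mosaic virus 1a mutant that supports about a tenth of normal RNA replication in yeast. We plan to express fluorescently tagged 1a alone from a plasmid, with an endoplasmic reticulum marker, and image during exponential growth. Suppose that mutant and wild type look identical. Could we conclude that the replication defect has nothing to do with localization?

You would be inspecting a component at rest to explain how it fails at work. Removing a process also removes partners and structures that can influence where its components go, so a fault may disappear with them.

Your cells will lack the viral polymerase and a replicating template. If the mutant goes astray only when those are present, you would discard a correct explanation. This is a possibility to check, suggested by hepatitis C NS5A, for which laboratories' findings conflict. One NS5A mutant clusters during replication, but accounts differ on whether it does so from plasmids, for unknown reasons.

Identical images would support only "no detectable difference in this expression system". Whatever they show, repeat the imaging with replication running. Since weak replication might itself alter the pattern, include wild type and preferably two equally impaired mutants from a functionally separate region. Confirm at imaging that their RNA and viral protein levels match your mutant's, and measure position separately from abundance. If only yours is displaced, low replication alone doesn't account for it, although that still wouldn't prove that displacement causes the defect.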